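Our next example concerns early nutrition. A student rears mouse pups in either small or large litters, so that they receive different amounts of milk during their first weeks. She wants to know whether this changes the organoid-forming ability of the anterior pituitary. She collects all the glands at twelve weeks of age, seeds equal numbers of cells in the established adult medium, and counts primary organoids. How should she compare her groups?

You may remember that this rich medium suppresses cells taken from neonates, concealing their advantage over adults. For that comparison, we also grow both ages with only RSPO1, EGF, p38 inhibitor and cholera toxin added to the base. But look at when she collected the glands. Although the treatment began in infancy, every donor was twelve weeks old, so all her cells are in a medium designed for their age. She should keep it, calculate organoids per cell seeded, and compare the groups as usual, treating each litter as one replicate.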